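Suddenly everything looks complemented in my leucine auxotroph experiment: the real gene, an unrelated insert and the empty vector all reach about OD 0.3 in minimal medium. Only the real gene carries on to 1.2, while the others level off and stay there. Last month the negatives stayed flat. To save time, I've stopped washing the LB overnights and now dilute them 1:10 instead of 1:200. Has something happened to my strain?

Your strain is almost certainly fine. An unwashed 1:10 dilution makes the culture 10% LB, which supplies enough leucine, free and in peptides, for the negatives to grow until it runs out. The inoculum itself also contributes a good part of that OD of 0.3. Revertants or contaminants would keep growing, so the plateau is reassuring, and your real gene reaching 1.2 is still complementing.

Go back to washing the cells twice in minimal salts and diluting 1:200, or to a starting OD of about 0.01 to 0.02. To keep it quick, spin just 0.5 ml for a minute in a microfuge at each step. Read the OD at time zero, and include a culture with about 50 µg/ml leucine to show that the negatives can grow when supplied.

They should be flat again on the next run. If they aren't, make fresh minimal medium and streak the strain on plates with and without leucine, returning to the frozen stock if it grows on both.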